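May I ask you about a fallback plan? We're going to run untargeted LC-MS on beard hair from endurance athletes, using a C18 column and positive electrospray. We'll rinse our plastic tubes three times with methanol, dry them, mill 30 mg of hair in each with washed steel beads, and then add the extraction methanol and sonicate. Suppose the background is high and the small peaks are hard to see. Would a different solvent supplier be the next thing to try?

I'd begin with the order of your steps. You clean the container, then subject it to hard impacts, and then soak it. Cleaning deals with the surface as it was, but abrasion opens up new surface, from which organic solvent can draw contaminants that no earlier wash reached.

In your case, the steel beads scratch the rinsed plastic just before the methanol arrives. The resulting background could easily be blamed on the bottle, and you would change suppliers while keeping the source. Meanwhile, small hair peaks may be suppressed, which stricter blank filtering can't repair. Sturdier tubes leach after milling as well.

The thing to try, preferably from the outset, is extracting in a tube that has never held beads. Keep your rinses, mill dry for about 30 seconds, and pour just the powder into a clean, tared microcentrifuge tube. Accept the film that stays behind, because scraping or rinsing it across would bring plastic with it. Weigh the powder, add 1 mL of methanol, sonicate on ice for an hour, and report intensity per milligram transferred. The evidence for the size of the benefit is thin, so prepare milled-tube blanks and mock-transfer blanks from the same bottle of methanol. The difference in their feature counts and total signal should tell you what your own tubes add.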